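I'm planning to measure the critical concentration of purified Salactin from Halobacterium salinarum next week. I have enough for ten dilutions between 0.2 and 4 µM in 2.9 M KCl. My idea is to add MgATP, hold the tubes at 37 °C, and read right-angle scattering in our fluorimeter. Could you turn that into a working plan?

Make one addition: put 17.6% PEG 8000 in every scattering sample. In your buffer, Salactin pellets with ATP yet can give no scattering signal without PEG, so you could spend the whole preparation on a flat line. With PEG it forms long bundles, and scattering gives a critical concentration close to that from PEG-free pelleting.

Start from ATP-free stock quantified by BCA assay, as Salactin has no tryptophan. Mix your ten dilutions with the PEG and 3 mM MgATP, keeping KCl at 2.9 M. After three hours at 37 °C, read at 90° and 315 nm. Include ADP and protein-free tubes with identical PEG and salt, and suspect aggregates or salt crystals if their signal climbs. Subtract the blanks and find the concentration where scattering begins to rise, which should be near 1 µM.

For your reference, incubate a matching PEG-free series with 2.5 mM MgATP for three hours, then spin at 436,000 × g for 30 minutes, all at 37 °C. Expect scattering to come out about 0.1 µM lower, and report both as apparent critical concentrations.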